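Dear student,

A pulldown is meant to reveal a protein's partners: you catch it on beads, wash, and identify what remains. With a myosin motor, this can miss calmodulin, its most numerous light chain, probably because calmodulin lets go during washing. Any procedure for discarding contaminants may also discard real components that hold on weakly.

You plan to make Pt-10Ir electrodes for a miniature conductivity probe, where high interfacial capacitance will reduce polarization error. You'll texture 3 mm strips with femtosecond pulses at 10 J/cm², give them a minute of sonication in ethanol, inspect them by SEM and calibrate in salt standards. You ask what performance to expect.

Your bath is that wash, and it can't distinguish debris from frail but useful metal. The pillars will persist like tightly bound partners, while their finer growths may go the way of calmodulin. Expect less capacitance, and so more polarization error, than this texture could deliver.

At your fluence, sixty seconds of sonication can tear away structures measuring 5–10 µm, and pictures taken only afterward won't reveal it. A biochemist can resupply calmodulin, but you must prevent the loss. Clean with a CO₂-snow jet, which stabilizes similarly, limits fragments to about 2–4 µm and generally keeps more capacitance. Photograph matching sites before and after, and use the lightest spray that removes the redeposited nanoparticles.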